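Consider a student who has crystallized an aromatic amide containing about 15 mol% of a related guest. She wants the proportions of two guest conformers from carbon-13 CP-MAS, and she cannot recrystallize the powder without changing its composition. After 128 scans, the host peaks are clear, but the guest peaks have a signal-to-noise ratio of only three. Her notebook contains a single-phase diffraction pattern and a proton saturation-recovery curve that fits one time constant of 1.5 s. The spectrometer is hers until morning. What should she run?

She should simply collect more scans. Weak peaks in a rigid organic crystal become a serious obstacle when the proton T1 reaches hundreds or thousands of seconds, because a whole night then holds very few scans. That is when we would consider dry ball-milling with about 1.6 mol% anhydrous copper(II) chloride, which can bring T1 down to around a second.

But look at her recovery curve. Her protons already relax in 1.5 s, with no slow component. Her spectrum is noisy because the guest is dilute and she has barely begun averaging. Milling with copper would offer little, while risking broader lines or an altered solid.

So she leaves the powder in the rotor and sets the recycle delay to 1.3 times T1, or about 2 s. Twelve hours gives her 21,600 scans. Signal-to-noise grows as the square root of the scan count, so she can expect a thirteenfold improvement, to roughly forty. In the morning she fits the two guest components, comparing the same carbon in each conformer.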